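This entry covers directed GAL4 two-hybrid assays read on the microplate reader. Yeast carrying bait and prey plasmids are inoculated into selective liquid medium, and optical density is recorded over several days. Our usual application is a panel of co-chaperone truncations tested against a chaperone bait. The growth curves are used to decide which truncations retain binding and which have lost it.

1. Inoculate 50–100 wells per pair, each from a different colony, using 100 to support loss of binding. Genuine partners may activate reporters in only 5–20% of colonies. At 5%, triplicates miss them 86% of the time.
2. Never combine colonies or split one starter across the plate. Mixtures conceal the responding fraction, and split cultures test just one transformant.
3. Duplicate every well in medium selecting only for the plasmids, so dead inocula can be excluded.
4. Run both empty-vector controls at equal numbers, because background growth also produces occasional positives.
5. Apply one growth threshold at one time point, and report positive wells over viable wells. Averaged curves bury rare responders.
6. Compare with controls by Fisher's exact test, and accept an excess that recurs after independent transformation. Most wells need not grow.
7. Record zero as "not detected", since fractions up to about 3/n remain plausible for n colonies.
8. Verify rare positives by pull-down. Evidence for this behaviour is limited and comes from agar assays, so check the full-length pair's fraction in liquid too.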